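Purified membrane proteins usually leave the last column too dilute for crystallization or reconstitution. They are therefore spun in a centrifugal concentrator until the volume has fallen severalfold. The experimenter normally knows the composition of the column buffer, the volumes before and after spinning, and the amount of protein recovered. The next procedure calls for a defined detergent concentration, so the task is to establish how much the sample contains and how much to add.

The most important information is which concentrator was used. Comparing micelle mass with the nominal cutoff does not predict retention. DDM forms micelles of about 70 kDa, yet in dilute solution it passes almost freely through 50 kDa polyethersulfone (PES) while accumulating over 50 kDa regenerated cellulose. The wrong assumption can put free detergent out by three- to fourfold.

Begin by choosing an empirical factor, defined for an n-fold concentration as

cf = (final − initial) / [(n − 1) × initial].

Zero means that the detergent concentration is unchanged, and one means complete retention. For DDM near 0.5 mM concentrated four- to fivefold, take zero for a 50 kDa PES Vivaspin. Take about 0.6 for a 30 kDa PES Vivaspin or a 30 or 50 kDa cellulose Amicon. The factor must also suit the detergent and its starting concentration. LDAO, for example, passes 30 kDa PES when dilute but is mostly retained at 10 mM.

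Next, calculate the free detergent:

final = initial × [1 + cf × (n − 1)].

Multiply by the retentate volume to obtain an amount. Add the protein-bound detergent, which stays behind in any device. It is usually below two grams per gram of protein, but can dominate a concentrated sample.

Then find the addition, using the mixture volume before stock is added:

stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration).

Finally, spin buffer alone under identical conditions and confirm that the detergent in the retentate and filtrate adds up to that in the feed. Proton NMR against 1 mM DSS is suitable, with integrals compared per proton and corrected for dilution. For maltosides above about 0.2 mM, use the one-proton signal at 5.34 ppm.

The suggested factors rest on limited evidence, and membrane chemistry is not proven to explain them. Assay the real sample where possible, particularly when abundant protein, lipids or fouling may increase retention.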